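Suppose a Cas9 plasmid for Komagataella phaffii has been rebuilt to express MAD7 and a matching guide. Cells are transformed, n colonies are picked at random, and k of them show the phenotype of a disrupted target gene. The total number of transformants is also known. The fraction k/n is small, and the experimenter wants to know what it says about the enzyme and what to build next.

A colony scores positive only if nuclease is made, enters the nucleus and cuts, and the cell survives with a disabling repair. Thus k/n estimates a probability p(c, s, g), where c is the coding sequence, s the nuclear localization signal, and g the guide, locus and promoter.

One construct cannot separate these factors. Nor does success with Cas9 validate s, since a signal's performance depends on its cargo. So fix c and g, and vary s. With human-codon MAD7, replacing C-terminal SV40 with the host's Set7 signal can multiply p by ten or more.

If the effects were independent, p would factor as A(c) × B(s), and that ratio would hold for every gene. But production and import jointly determine nuclear dose, and more need not be better. Host-optimized genes can yield few colonies and no edits even with Set7, possibly through toxicity, which remains unproven.

It follows that you should cross both signals with several coding sequences, estimating each p from 40–70 colonies. Because k/n counts only survivors, record yield too. Because g was fixed, retest the winner at other loci.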